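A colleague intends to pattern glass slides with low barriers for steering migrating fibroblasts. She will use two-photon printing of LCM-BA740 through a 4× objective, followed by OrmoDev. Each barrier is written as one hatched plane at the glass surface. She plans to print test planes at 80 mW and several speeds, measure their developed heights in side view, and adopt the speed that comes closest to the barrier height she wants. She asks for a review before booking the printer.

The height of a developed single layer tells you how tall one layer stands, but it does not tell you how far apart stacked layers can be placed. With this resin, objective and developer, it exaggerates the usable spacing by roughly a factor of five at 80 mW and 50 mm/s. Anyone who slices a tall block by that number gets a stunted or distorted part, or loses it altogether, and added power does not help.

Her barriers, however, each consist of one plane. There is no second layer to position and no spacing to choose. The test planes are the same kind of object as the finished barriers, so their heights answer her question directly, and printing multilayer blocks would add nothing.

The plan is sound as written. She should keep the focus position, line spacing and development the same for tests and barriers. If a fast test plane washes off, that speed needs more power or can be dropped. She should then pattern the slides at the speed whose surviving plane best matches her target height.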